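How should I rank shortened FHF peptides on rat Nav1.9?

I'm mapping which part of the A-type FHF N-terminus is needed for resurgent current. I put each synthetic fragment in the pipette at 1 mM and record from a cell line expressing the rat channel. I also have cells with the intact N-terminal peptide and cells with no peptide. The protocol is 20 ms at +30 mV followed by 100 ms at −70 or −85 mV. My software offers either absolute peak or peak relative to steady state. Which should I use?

Either setting could misrank your fragments. An absolute peak over the whole step can make an inactive peptide look active, because Nav1.9 develops a slow, lasting inward current without any FHF. Referencing steady state can make an active peptide look weak, because most of that slow current arrives after the resurgent peak.

True resurgence is quick, peaking near 2 ms for the human channel at room temperature. Check the rat timing by overlaying normalized intact-peptide and peptide-free traces. Then restrict the absolute peak search to the gap between the control tail and the slow rise, starting at about 4 ms or earlier if the tail has cleared. Keep those limits for every fragment.

Rank by 100 × (early leak-subtracted inward peak)/(transient peak near −30 mV), with steady-state subtraction turned off. Add a step to −30 mV if you lack one.

Also run some 1 s repolarizations. The hump should vanish while the slow component holds. List that component separately as probable window current, and keep it out of the ranking.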